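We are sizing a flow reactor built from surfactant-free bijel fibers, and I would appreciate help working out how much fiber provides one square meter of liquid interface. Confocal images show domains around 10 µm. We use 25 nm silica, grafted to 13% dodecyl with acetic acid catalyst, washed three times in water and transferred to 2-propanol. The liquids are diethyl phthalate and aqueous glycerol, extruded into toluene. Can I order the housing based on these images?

Hold the order, because one preparation change could cut the fiber volume you need about tenfold. Interface per volume scales inversely with domain size, and your domains are typical of silica left near pH 3 by water washing. That acidity keeps ionization low even after the alcohol exchange. Low charge sounds helpful for adsorption, but it goes with coarser networks here, and contact angles scarcely reveal it.

Make a fresh batch and, after washing, take the aqueous suspension to a measured pH of 8 with 0.1 M NaOH. Prepare a pH 7 portion too, and avoid passing 10, where silica dissolves. Pellet and redisperse twice in 2-propanol to 30–40 wt%, then cast your near-critical precursor with 16 wt% particles.

Sub-micrometer domains are likely, but verify this with your silica. Image from the axis to the surface, including any water cavities, because the rim alone can exaggerate the area. Provided the channels are resolved, segment the stacks to obtain interface area per volume. Divide one square meter by that value for fiber volume, then by the fiber's cross-sectional area for length.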